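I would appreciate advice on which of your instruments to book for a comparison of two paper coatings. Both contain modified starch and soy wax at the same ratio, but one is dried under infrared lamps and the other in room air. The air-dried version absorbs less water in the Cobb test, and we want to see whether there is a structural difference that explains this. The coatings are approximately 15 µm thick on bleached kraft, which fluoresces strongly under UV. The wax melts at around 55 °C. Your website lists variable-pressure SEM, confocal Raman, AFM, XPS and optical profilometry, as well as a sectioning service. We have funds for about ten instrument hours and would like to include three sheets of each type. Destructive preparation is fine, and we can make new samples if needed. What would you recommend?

I'd put most of the time into variable-pressure SEM, with some profilometry. My best guess is that infrared drying opens pinholes or cracks, although it may also melt the wax and let it coalesce or soak into the paper.

Allow two hours of profilometry for all six sheets, measuring several randomly chosen areas on each. Then spend six hours on SEM, covering all the surfaces and one cross-section per sheet. Request cryo-sectioning without solvents or heated embedding, and use low beam current at around 5 kV to protect the wax. Bring uncoated kraft as a reference.

Keep two hours in reserve. If both coatings look intact, use XPS, ideally cooled, to compare surface wax coverage. Slow drying may leave a wax-rich surface that SEM sections can miss, since they mainly show relief. Raman could map wax through the thickness, but request a quick trial at 785 nm first, since UV fluorescence doesn't necessarily rule it out. AFM covers too little area for this first comparison.

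Before booking, put dyed water on each coating for a minute to reveal pinholes, confirm that coat weights match, and measure the sheet temperature under the lamps. Also heat a spare air-dried sheet at 70 °C for ten minutes, recondition it and repeat the Cobb test. If absorption rises toward the infrared value, wax melting becomes the stronger explanation and XPS deserves more of your time.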